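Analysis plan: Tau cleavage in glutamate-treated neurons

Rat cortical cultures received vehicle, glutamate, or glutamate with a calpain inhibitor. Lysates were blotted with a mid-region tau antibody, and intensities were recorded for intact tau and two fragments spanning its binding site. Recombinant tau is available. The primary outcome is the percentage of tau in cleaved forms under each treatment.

Calibrate each band against Coomassie-stained calpain digests of recombinant tau before calculating percentages. Forms sharing an epitope can blot with unequal efficiency, distorting raw fractions, although the evidence comes from just one other protein.

Identify the fragments by mass spectrometry. From matched loads in the linear ranges, calculate r = blot signal/(stain signal/sequence-calculated mass). Report 100 × (I/r)/Σ(I/r) for each neuronal band intensity I, covering tracked forms only. Spike digest into denatured lysate to verify the factors, and interpret a missing fragment only against its own detection limit.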